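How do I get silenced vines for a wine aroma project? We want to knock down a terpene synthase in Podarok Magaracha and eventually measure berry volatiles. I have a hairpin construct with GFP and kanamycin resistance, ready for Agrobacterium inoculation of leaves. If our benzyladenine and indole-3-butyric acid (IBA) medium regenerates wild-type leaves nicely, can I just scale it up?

Swap the IBA for about 0.4 mg/L indole-3-acetic acid (IAA) first. However well wild-type leaves regenerate, your medium gives this cultivar fluorescent callus but no transgenic plants after inoculation and kanamycin selection, so you would never reach berries. Additional IBA won't help. IAA gives transgenic shoots, though only occasionally, and most fail to elongate. For other grapes stuck at callus, it is just a candidate to compare with the usual auxin on inoculated, selected explants. For yours, go straight to IAA and inoculate leaf pieces by the hundreds.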